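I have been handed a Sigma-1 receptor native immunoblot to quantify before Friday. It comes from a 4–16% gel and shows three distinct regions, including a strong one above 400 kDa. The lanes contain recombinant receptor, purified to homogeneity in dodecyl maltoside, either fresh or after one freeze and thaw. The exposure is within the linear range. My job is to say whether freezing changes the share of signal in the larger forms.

The usual first move is to box all three regions and divide each by their sum. Before doing so, I should ask whether anything besides the receptor could be producing the highest one.

That worry applies to heavily loaded RIPA lysates. There, a strong top band can persist in knockout cells despite a clean SDS-PAGE result, and including it overstates the oligomers. These lanes, however, hold receptor purified to homogeneity. There is no mixture of cellular material to supply that background, and purified receptor can form real large assemblies in mild detergent. Dropping the top region would discard part of what I was asked to measure.

I will therefore proceed normally. I will draw matching boxes across the lanes, subtract local background and calculate (top + middle)/(top + middle + bottom) for the fresh and thawed samples. I will also list each region's share separately, in case freezing moves material between the two larger forms. The report will describe this preparation without assigning subunit counts from migration.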